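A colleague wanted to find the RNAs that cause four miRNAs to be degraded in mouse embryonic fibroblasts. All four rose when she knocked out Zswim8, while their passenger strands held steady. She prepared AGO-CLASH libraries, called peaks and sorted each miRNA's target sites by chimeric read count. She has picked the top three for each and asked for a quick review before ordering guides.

She should redo the shortlist first. Chimeras establish binding, but their counts also reflect expression and ligation efficiency, so ordinary targets can bury triggers. She should keep UTR and noncoding sites with a perfect seed match, at most seven consecutive mismatches after it, and at least six consecutive pairs within the miRNA's last 13 nucleotides. Both paired segments need positive vertebrate phyloP scores. Because degradation usually requires extensive 3′ pairing, she should rank by the predicted binding energy of the miRNA's 3′ region alone, most negative first. Results vary between labs, so she should check that known triggers rank high.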